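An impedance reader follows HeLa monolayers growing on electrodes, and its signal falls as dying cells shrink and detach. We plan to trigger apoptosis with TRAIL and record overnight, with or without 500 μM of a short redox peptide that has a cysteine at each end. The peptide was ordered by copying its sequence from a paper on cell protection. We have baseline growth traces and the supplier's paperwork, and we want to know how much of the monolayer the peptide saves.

Subtracting one trace from the other could make a protective motif look useless or lethal, because the vial may hold a different compound from the published one. Papers often print capped peptides as bare sequences, while suppliers leave the ends free by default.

The electrodes register whatever remains attached. The gap between the two traces therefore combines the cells saved from TRAIL with the cells lost to the peptide. With terminal cysteines, end chemistry can decide which dominates. The capped form can protect, but at 500 μM you should expect the uncapped form to damage the monolayer by itself and give little or no rescue. The procedure follows from separating these contributions.

1. Compare the certificate with the paper's methods. H- and -OH denote free ends, whereas Ac- and -NH2 denote caps.
2. Obtain the peptide and a cysteine-to-serine control, both N-acetylated and C-amidated. The control tests thiol dependence but cannot establish that the cysteine peptide is safe.
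3. Record peptide alone from about 10 to 600 μM, keeping the planned medium, density and duration. Include both forms if you have them.
4. Calculate 100 × (treated − blank)/(untreated − blank), using cell-free electrodes as the blank. Keep doses giving roughly 90% or more.
5. Reduce the capped peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide. Verify free thiols with Ellman's reagent, allowing for the reductant's signal, and match carryover in all controls.
6. Add peptide and TRAIL together. Measure ATP and membrane integrity in parallel wells, since attachment does not prove survival.

Evidence for the toxicity is thin, and its threshold and mechanism are unknown, so step 3 is your own check. If those traces fall, adding catalase tests whether peroxide is responsible. The warning is not established for cyclic peptides, whole proteins or peptides with only internal cysteines.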